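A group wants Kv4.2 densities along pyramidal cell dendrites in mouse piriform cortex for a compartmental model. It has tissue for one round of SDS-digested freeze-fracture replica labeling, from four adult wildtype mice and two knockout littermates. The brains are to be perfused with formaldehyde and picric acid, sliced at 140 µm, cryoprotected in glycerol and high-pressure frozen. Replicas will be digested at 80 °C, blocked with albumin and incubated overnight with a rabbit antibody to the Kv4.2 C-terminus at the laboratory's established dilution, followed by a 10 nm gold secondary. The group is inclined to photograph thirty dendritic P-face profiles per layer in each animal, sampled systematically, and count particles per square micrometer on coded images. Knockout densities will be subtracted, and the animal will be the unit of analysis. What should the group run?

The antibody and the fracture face are well matched. The Kv4.2 C-terminus is cytoplasmic, so it should be accessible on P-face replicas once SDS has removed the underlying tissue. Too little digestion would leave epitopes covered and too much could strip protein, but 80 °C is ordinary for fixed brain, and nothing here justifies spending the only tissue on alternatives.

Competition for label could flatten a real gradient if antibody ran short or gold particles crowded one another. Neither seems likely. A replica carries very little antigen, the dilution is established, and the incubation is overnight. At plausible densities of up to tens of particles per square micrometer, 10 nm gold has ample room, although tight clusters may be somewhat undercounted. More antibody or a longer incubation would probably add background without improving the comparison between layers.

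At the sparse end, the concern is distinguishing signal from nonspecific binding, which the knockouts measure on the same kind of membrane. Two animals give only a rough estimate, but that should suffice if background is low. Systematic sampling and coded images guard against favoring well-labeled profiles, and analysis by animal avoids treating thirty profiles as thirty mice. Some interneuron dendrites could enter the sample, though the usual identification of pyramidal dendrites by their spines should keep that contribution small.

Gold particles will not correspond one to one with conducting channels, since some channels partition to the other face or go unlabeled. That factor should be broadly similar across layers labeled together. The counts can therefore supply the spatial distribution, with overall conductance fitted as it normally is in a compartmental model.

The group should run the protocol as proposed and report knockout-subtracted particle densities for each layer and animal.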